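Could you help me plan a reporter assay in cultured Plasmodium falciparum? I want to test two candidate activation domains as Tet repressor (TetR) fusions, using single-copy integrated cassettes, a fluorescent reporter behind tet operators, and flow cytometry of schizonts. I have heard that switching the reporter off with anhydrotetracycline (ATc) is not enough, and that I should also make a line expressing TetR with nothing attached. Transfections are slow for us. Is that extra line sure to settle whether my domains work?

No, it does not guarantee a verdict on each domain, but it gives you the comparison you need, so build it.

In Plasmodium berghei blood stages, TetR alone can give about as much reporter signal as a fusion that ATc shuts off. Other fusions do exceed it, and the drug response does not separate the two kinds, because ATc releases the whole protein from the operators. The comparison is untested in P. falciparum, so assume neither that TetR is silent there nor that it is active.

1. Make the TetR-only construct alongside both fusions. Integrate each as a single copy at the same locus, with an identical driving promoter and reporter. This matching matters most, since it leaves the domain as the only difference in design.
2. Clone the lines by limiting dilution. Include wild type for background, a no-operator reporter for promoter leak, and a constitutive reporter as a positive control.
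3. Grow wild type, TetR alone and the fusions side by side, each with and without ATc, at a dose and duration suited to your cultures.
4. Stain with Hoechst 33342 for 15 minutes, collect 10,000 events, gate schizonts on Hoechst, and record mean reporter fluorescence. Do three independent experiments.
5. Read the untreated TetR-only line first. If it sits at wild-type background, the usual interpretation of a repressible signal holds. Otherwise, its signal is the level your fusions must beat.
6. Compare each untreated fusion with untreated TetR alone across the three experiments.

A tie is the outcome that stays open. Output also depends on protein abundance, so a fusion that merely matches TetR could carry an active domain but be scarcer. Report such a domain as unproven.

Put all three constructs into the same round of transfections, and take forward only a domain that significantly exceeds the TetR-only line.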